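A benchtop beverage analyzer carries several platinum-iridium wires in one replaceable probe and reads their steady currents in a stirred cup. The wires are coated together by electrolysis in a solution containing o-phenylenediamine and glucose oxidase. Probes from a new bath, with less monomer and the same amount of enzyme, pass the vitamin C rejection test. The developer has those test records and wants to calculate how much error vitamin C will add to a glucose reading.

Ascorbate crosses the film and reacts at the metal, giving a current density A = P × Abare, where P is permeability. Glucose must first be converted to peroxide by trapped enzyme, giving J = Jmax/(1 + KM/[glucose]). The relative error is therefore

A/J = P × Abare × (1 + KM/[glucose])/Jmax.

The rejection test supplies P but says nothing about Jmax, which tracks active enzyme. Diluting the monomer can cut Jmax by tens of times while leaving P unchanged, despite the higher enzyme-to-monomer ratio. The error then grows by the same factor, or more if KM rises.

To obtain the missing terms, calibrate several probes toward glucose saturation, alongside controls made with 300 mM monomer, and fit Jmax and KM. Divide each glucose slope by that wire's peroxide slope to cancel differences in detection. Choose the bath with the lowest A/J at beverage concentrations. To save material, first try reducing enzyme from 5 to 1 mg/mL.

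The monomer dependence has limited and conflicting support, so let these controls establish its direction for this probe.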